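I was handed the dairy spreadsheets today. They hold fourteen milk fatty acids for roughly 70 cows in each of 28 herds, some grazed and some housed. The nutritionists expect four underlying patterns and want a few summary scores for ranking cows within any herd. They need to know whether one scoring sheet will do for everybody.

A universal score needs a component that all herds share, so I must settle that first. I could match herd-by-herd PCAs, but noise and rotation often push identical components below .95 congruence. I might discard a perfectly good score over a .89.

Instead I'll force loadings to be equal and see what that costs. After standardizing within herds, I'll fit Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, where C is universal and Bₖ holds s of the four components for herd cluster k.

Pooled PCA and its residuals give me starting loadings. From the SVD Xᵢ[C, Bₖ] = UDVᵀ, the scores for nᵢ cows are √nᵢ·UVᵀ. Regressing data on scores updates C across all herds and Bₖ within clusters. I'll cycle and reassign herds until nothing changes, trying many starting partitions. A scree plot with nothing constrained will set the cluster count.

Then I'll lower s from four to zero and find where explained variance first falls sharply. Whatever is common just before that fall goes on the sheet. Four components is only their expectation, so I'll check that five gives similar scores.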